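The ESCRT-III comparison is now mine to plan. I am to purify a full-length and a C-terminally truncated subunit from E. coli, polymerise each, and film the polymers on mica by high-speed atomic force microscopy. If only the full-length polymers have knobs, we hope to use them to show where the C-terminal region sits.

First I should assay both preparations for lipid and detergent, since truncation also removes whatever that region binds. One yeast septin complex has deletion-sensitive dots that are likely E. coli lipid, which is reason to check another membrane-binding protein. I will extract equal amounts with chloroform and methanol for thin-layer chromatography, including a buffer blank, phospholipid and detergent standards, and a sample spiked before extraction with at most the knobs' worth of lipid. Clean preparations and a detectable spike would favour protein. Until then, I will report any knobs only as requiring the C-terminal region.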